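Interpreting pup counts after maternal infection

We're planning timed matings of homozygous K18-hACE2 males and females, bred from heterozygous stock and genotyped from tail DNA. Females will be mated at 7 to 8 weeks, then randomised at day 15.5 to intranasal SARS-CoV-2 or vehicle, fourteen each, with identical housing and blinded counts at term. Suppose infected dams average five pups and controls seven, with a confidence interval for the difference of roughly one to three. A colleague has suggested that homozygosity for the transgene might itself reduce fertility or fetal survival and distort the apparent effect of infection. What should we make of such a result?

Let's start with where homozygosity could act. Two copies of a transgene insertion could plausibly reduce conception, implantation or fetal survival. But both arms have the same parental and fetal genotypes, and we randomise at day 15.5, after conception, implantation and most spontaneous resorption. Any baseline penalty therefore applies to both. To create a two-pup gap, it would have to fall unevenly by chance, which our confidence interval already allows for. Seven pups is also an ordinary litter for the usual C57BL/6 background, so we have little sign of a large penalty.

Could transgene dose change the response to infection? It could, since more receptor might mean more severe disease. That would still be a real effect of infection in these animals. It limits how far we carry the effect size to hemizygous mice or people, while leaving our comparison intact.

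Now let's draw the timeline. We have only about three or four days between inoculation and birth, so infection cannot have changed the number conceived or implanted. Missing pups would have died late in gestation or around delivery, and a sick dam may eat dead or weak newborns before we count them. That could account for some of the gap if we count after overnight births, but it changes when the loss happened rather than whether infection caused it. Recording stillbirths and comparing pup counts with uterine implantation sites would help us describe the loss.

So we should read the result as evidence that late-gestation infection reduces the pups counted at term by about two per litter, roughly 30%, with one to three compatible with the data. Homozygosity does not explain that difference. We report it for homozygous K18-hACE2 mice, leaving open whether it arises through maternal illness, placental injury or fetal infection.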